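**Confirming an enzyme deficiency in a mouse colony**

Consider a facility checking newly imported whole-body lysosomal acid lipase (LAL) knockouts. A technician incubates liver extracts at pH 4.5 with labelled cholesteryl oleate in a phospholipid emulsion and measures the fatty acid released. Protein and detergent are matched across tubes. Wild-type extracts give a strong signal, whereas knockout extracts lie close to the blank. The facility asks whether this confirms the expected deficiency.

LAL needs negatively charged phospholipids for full activity, whereas certain other liver acid lipases do not. Those enzymes can hide a knockout when triglycerides or retinyl esters are presented in phosphatidylcholine alone. This assay, however, uses a cholesteryl ester, for which LAL is limiting, and the controls are plainly active. The usual interpretation therefore holds. Subtract the blank, divide product by incubation time and protein, and compare genotypes using one value per animal. Report the loss of acid cholesteryl ester hydrolysis as confirming the deficiency. The emulsion needs no change.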